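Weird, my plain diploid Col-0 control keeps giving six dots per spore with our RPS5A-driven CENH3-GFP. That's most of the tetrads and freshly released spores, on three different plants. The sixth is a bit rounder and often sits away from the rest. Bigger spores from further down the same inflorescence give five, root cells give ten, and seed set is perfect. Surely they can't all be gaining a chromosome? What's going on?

Your plants are almost certainly normal diploids. The sixth dot is most likely autofluorescence. Arabidopsis tetrads and young spores can carry one green dot even without a transgene, and it disappears around the mid-uninucleate stage. Real chromosome gain wouldn't give five dots later and full seed set.

The dot isn't seen in every lab, so check nontransgenic tetrads with the same settings. If they are blank, suspect surplus CENH3-GFP collecting in the nucleolus or another body, and lightly fix some reporter tetrads and add DAPI. True centromeres sit on bright chromocentres, whereas a protein deposit should lie in a DAPI-poor spot.

For counting, simply use the bigger, late uninucleate spores, before mitosis turns the dots into doublets, staged identically in every genotype. If you need tetrads, count only dots on chromocentres. A weaker line or the native CENH3 promoter would only help with a GFP deposit.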